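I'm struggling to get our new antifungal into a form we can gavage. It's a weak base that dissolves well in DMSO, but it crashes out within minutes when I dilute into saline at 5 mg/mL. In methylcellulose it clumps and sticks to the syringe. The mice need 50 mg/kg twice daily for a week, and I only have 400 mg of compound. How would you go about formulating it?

I'd try 20% hydroxypropyl-beta-cyclodextrin in water at pH 3 to 4, dosing 5 mg/mL at 10 mL/kg. Wet the compound with about one equivalent of dilute HCl, add the cyclodextrin solution, sonicate and adjust the pH. Avoid saline, since chloride can reduce the salt's solubility.

If it won't dissolve, grind it to a paste with a little 0.5% Tween 80, then gradually add 0.5% methylcellulose. Wetting first usually stops the clumping. Stir while drawing doses.

Screen each with 2 mg, checking at 24 hours, and prepare daily until you know the stability. Give controls the same vehicle, and check plasma exposure in a few mice first.

Each 25 g mouse needs 17.5 mg for the week, so after screening and losses, budget for about 15 mice.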